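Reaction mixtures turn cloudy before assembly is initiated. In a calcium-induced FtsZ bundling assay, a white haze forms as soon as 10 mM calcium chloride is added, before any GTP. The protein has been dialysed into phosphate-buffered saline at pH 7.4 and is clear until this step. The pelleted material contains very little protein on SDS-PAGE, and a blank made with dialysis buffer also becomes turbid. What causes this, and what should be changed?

The haze is calcium phosphate. PBS contains roughly 10 mM phosphate, which precipitates with 10 mM calcium at pH 7.4, explaining both the turbid blank and the nearly protein-free pellet.

- Desalt or dialyse the FtsZ into 50 mM HEPES-KOH, pH 7.4, with 50 to 100 mM KCl. Exchange thoroughly, because dilution can leave enough phosphate to precipitate.
- Add 5 mM magnesium chloride and the calcium, record a baseline, then start with 1 mM GTP.
- Run controls without protein and without GTP, and confirm bundles by negative-stain EM.

Repeat any measurements made in PBS, since precipitation also lowered the free calcium. If haze returns late in a run, suspect phosphate from GTP hydrolysis, and shorten the run or try 2 to 5 mM calcium.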